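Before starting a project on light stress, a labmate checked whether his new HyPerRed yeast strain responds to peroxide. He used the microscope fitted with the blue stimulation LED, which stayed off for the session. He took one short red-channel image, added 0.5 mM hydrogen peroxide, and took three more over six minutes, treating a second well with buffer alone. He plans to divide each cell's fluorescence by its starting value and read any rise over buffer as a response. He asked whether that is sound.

His analysis is sound. Minutes of continuous blue light can bleach HyPerRed enough to hide a peroxide increase, and such recordings need dividing by a matched, peroxide-insensitive C199S control. His LED was off, however, and four short exposures should cause negligible bleaching.

He should go ahead and calculate F(t)/F(before) from each cell's median fluorescence, plot the mean with its uncertainty, and compare the peroxide well with the buffer well. A working sensor should brighten, by up to about twofold, and he can report that rise directly as a relative response.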